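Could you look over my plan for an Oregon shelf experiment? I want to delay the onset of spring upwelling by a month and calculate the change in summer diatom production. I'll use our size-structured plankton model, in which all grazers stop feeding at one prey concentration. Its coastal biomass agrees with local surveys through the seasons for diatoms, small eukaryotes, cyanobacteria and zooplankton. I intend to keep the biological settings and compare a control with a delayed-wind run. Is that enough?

The usual routine is to accept the default grazing once chlorophyll looks right, and its weakness is that the wrong community can produce the right chlorophyll. In a California Current model with globally calibrated rates, a low-prey refuge common to all grazers leaves diatoms the rarest group. When a model shows such a shortage, it is worth rerunning with a threshold of 0.012·V^0.27 mmol C/m³ for each grazer, where V is its volume in µm³.

Your model, however, already agrees with coastal surveys group by group, including diatoms. That is the comparison that would expose the problem, so you have nothing to repair. Changing the thresholds could upset a realistic community and cost you large zooplankton. Go ahead in the ordinary way.

1. Freeze the biological parameters, including the present feeding threshold, and archive the survey comparison with them.
2. Spin up under normal winds until the seasonal cycle is stable. Save a late-winter state from which to start both runs.
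3. Run the control, and then run the experiment with upwelling winds starting a month later. Keep the other forcing and the boundary conditions identical.
4. Save production and biomass for each phytoplankton group, along with nitrate and grazing losses, often enough to resolve individual wind events.
5. Integrate diatom production over the same shelf area, depths and summer dates in both runs. Also integrate over the whole growing season, so that you can tell a late bloom from a smaller one.
6. Repeat the pair for several forcing years or starting states, and report the mean difference with its spread. This shows whether the response stands out from ordinary eddy and weather variability.

Keep the single threshold you have, and start the control run.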